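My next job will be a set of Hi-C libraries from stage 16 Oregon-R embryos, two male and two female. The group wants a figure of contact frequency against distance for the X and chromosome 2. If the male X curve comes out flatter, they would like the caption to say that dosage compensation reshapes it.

I expect it to be flatter, by about 0.1 in log-log slope, even at equal depth. But that X also lacks a pairing partner, which probably contributes, and matching reads leaves that difference intact. I'll downsample the raw reads, then fit log median contact against log distance over 50–375 kb, separately for active and inactive chromatin. My references will be chromosome 2 and the female X. A shift in both states fits either explanation, so until we perturb pairing or compensation alone, my caption will say only that male X contacts decay more slowly.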